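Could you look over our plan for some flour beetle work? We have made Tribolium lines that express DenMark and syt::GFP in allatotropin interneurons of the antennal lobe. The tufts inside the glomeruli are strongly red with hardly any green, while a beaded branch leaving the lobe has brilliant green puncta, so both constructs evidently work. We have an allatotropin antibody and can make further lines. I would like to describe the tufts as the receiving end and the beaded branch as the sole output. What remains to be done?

The tufts still need a test for synaptic output. In a peptidergic cell, syt::GFP can mainly follow dense-core vesicles. Your brilliant beads may simply be peptide stores, and they do not show that the reporter would reveal small clusters of clear vesicles in a glomerulus.

1. Trace single cells with a membrane label to exclude overlapping neighbors.
2. Make an nsyb::GFP line, and compare both vesicle reporters with allatotropin staining in each branch. This is the most valuable addition.
3. Score input, synaptic output and peptide release separately. Tufts with DenMark and nsyb::GFP puncta but no peptide probably both receive and send. DenMark with neither vesicle reporter supports input.
4. Examine disputed tufts by serial-section immunogold electron microscopy, looking for clustered clear vesicles or a dense bar opposite a postsynaptic thickening. Peptide-poor profiles will often escape labeling, so a low count is weak evidence.

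The reporter preference is inferred from staining in one Drosophila cell class, so use step 2 to check it in your beetle. Meanwhile, describe output from the tufts as unresolved.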